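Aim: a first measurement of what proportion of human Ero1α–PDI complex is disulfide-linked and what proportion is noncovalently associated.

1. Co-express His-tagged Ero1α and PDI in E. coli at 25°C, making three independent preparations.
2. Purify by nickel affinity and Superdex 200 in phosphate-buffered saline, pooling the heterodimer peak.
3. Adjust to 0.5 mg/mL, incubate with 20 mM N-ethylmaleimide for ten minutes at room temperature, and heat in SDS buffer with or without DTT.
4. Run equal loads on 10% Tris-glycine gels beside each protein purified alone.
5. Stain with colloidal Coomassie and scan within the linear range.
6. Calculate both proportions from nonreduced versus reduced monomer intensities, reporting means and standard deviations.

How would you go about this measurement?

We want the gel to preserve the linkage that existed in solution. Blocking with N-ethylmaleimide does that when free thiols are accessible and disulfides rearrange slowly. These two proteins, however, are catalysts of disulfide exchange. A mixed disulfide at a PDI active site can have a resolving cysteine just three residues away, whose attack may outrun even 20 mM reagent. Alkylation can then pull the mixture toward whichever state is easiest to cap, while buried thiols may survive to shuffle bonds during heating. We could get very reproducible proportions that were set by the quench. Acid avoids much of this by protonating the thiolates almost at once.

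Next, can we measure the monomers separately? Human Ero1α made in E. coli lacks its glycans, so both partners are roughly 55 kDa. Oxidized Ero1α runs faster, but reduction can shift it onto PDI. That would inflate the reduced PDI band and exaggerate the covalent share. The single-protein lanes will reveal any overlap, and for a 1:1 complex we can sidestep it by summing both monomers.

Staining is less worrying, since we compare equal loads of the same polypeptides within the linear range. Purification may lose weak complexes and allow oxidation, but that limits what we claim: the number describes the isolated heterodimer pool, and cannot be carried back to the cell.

What would a monomer band then prove? If the resolving cysteine is sheltered from N-ethylmaleimide in the folded complex, it can attack the neighbouring bond as the protein unfolds and release both partners. Those monomers look exactly like ones that were never linked, so the likely error is an undercount of the covalent form, possibly a large one. Acid should help, but we must raise the pH again to alkylate, and the same cysteine then gets another chance. Even two quenches agreeing on a low value would not establish noncovalent binding. Removing the attacking thiol is the more direct test.

I'd keep the preparation and add resolving-cysteine mutants, changing one active site at a time, with Cys400Ala for the C-terminal site. We should run them beside wild type and check that the linked species migrates alike. Much greater linkage would point to bond loss through that cysteine, though the mutant may overstate normal occupancy. I'd then report the wild-type figure as a lower bound on linkage, together with the mutant figures and the co-purifying molar ratio, leaving the remainder unassigned.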